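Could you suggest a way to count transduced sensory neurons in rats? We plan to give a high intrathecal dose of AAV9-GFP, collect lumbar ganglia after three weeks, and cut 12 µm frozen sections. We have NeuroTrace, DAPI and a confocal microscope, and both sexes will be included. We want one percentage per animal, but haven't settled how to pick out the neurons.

Whatever you pick them by has to survive your treatment. Badly affected cells often lose the features used to recognise them, and so drop out of the count. When the brain's immune cells develop without the actin regulator Arp2/3, for instance, some lose much of their identifying surface protein, for unknown reasons. Routine selection risks discarding the most altered ones.

Your obvious identifier is NeuroTrace, and your most affected neurons may be the brightest green ones. Omitting them would lower the percentage and make the ganglia seem healthier than they are.

In mice, high intrathecal doses leave some intensely GFP-positive neurons without NeuroTrace staining, possibly because overexpression disturbs protein synthesis. Other neurons are replaced by nodules of satellite cells. In rats this is only a suspicion, so check it. Outline on NeuroTrace with GFP hidden, then search unsaturated GFP images for unoutlined cells with a neuron's size, shape and nucleus. Add these to both numerator and denominator, and report both percentages. Have neighbouring hematoxylin and eosin sections scored blind for nodules. If the search finds almost nothing and the tissue looks healthy, NeuroTrace alone will do.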